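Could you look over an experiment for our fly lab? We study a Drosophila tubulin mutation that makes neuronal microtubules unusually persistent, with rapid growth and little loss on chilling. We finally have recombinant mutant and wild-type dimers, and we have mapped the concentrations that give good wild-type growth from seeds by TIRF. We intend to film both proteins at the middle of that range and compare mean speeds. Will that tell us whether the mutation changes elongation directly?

It might, but a single shared concentration could leave you with nothing to measure. Those neuronal traits point toward enhanced assembly, and such a protein can nucleate excessively under wild-type conditions while growing cleanly at perhaps a third of the concentration.

1. Survey the unmixed mutant first, starting in your established range and continuing far beneath its lower edge.
2. If you find clean elongation, record several concentrations there. Regress speed on concentration for each protein. With no overlap between ranges, use the ratio of slopes: twice the slope means twice the apparent on-rate.
3. If you find none, prepare half mutant and half wild type, and film it beside pure wild type at equal total tubulin. Choose totals inside the wild-type range but below twice its lower edge.
4. Film wild type alone at half the largest total. If those seeds stay bare while the mixtures grow, the mutant is participating.

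The mixing approach rests on sparse yeast evidence, so repeat it independently with your fly proteins. One ratio will not reveal how fast the pure mutant grows.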